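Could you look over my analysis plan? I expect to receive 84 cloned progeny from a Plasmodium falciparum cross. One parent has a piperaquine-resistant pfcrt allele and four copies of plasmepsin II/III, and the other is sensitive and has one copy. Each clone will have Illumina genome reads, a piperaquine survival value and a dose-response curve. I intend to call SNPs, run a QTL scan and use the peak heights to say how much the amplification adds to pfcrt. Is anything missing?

Yes, you need a copy count for every phenotyped clone. Progeny inheriting the amplified parent's flanking SNPs carry anywhere from one copy to several, often fewer than that parent. Your scan can find pfcrt and miss a real dosage effect.

1. Divide each clone's read depth across the repeat unit by its depth in single-copy flanks.
2. Plot these counts by flanking haplotype to see how much of the three-copy parental difference remains.
3. Tabulate counts against pfcrt allele, noting combinations with few clones.
4. Regress response on copies within each pfcrt group, with a confidence interval for each slope. This is your main test, because extra copies further reduce sensitivity in a resistant pfcrt background. Keep survival and dose-response readouts separate, since the background showing an association differs between assays.
5. Put copies through the same model and genome-wide threshold as the flanking marker.

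If copies fit clearly better and pass where the marker fails, attribute the missing peak to the marker's poor tracking of dosage. If both fail, leave its cause open. Either way, report the amplification's contribution from the slopes in step 4.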